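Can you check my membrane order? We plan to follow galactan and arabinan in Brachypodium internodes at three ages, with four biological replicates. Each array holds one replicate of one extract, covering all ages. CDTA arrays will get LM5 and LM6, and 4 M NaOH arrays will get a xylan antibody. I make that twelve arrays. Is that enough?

Your count assumes that each target lands in a single, predictable fraction. If most of it dissolves at another step, replication only sharpens your estimate of the minority. Here that minority is the CDTA-soluble galactan and arabinan, because in Brachypodium both signals peak in NaOH. You would underestimate them, and could mistake changing extractability for an age trend in abundance.

Order twenty arrays, so that LM5 and LM6 each see both extracts in all four replicates. Compare unsaturated spots representing equal starting wall mass.

If you add homogalacturonan, allow for a pilot of JIM5 and LM19 on both extracts as well. In spikemosses that polymer too is released mainly by 4 M NaOH and remains detectable with JIM5, despite the expected ester loss. Your grass may differ, but keep each pectin antibody on the alkali arrays until its signal there proves consistently negligible.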